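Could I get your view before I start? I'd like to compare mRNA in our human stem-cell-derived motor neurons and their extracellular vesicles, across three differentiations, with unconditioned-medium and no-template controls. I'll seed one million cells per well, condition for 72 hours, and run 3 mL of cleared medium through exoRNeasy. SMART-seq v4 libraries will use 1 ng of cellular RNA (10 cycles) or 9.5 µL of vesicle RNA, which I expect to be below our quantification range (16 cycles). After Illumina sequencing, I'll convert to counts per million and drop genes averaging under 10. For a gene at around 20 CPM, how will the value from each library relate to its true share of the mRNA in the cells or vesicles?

At first glance, 20 CPM means about 20 parts per million of the mRNA in either sample, allowing for length and amplification bias. But how many molecules stand behind that number?

Roughly, 1 ng of cellular RNA holds 20 million mRNAs, so your gene has about 400 copies. Capturing a tenth leaves 40, giving around 15% sampling noise. That's workable.

Your vesicle input is unknown, but six extra cycles would compensate for about 60-fold less template. At that level, you'd have around six copies and capture perhaps one, or none. PCR and deeper sequencing can't recover what was missed, and clean blanks won't reveal it. The gene could read zero in one differentiation and several times its true share in another, then pass your filter through one lucky capture.

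So I'd trust the cellular value as an approximation, but expect the vesicle value to be unreliable at 20 CPM. Pool much more medium, and make duplicate libraries from one vesicle extract to find the abundance above which they agree.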